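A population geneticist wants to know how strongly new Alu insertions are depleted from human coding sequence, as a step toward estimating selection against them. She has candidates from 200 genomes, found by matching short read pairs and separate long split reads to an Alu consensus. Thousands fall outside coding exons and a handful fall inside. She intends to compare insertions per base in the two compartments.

The desired ratio is R = (Nc/Lc)/(Nn/Ln), where N counts insertions, L counts searchable bases, and c and n denote coding and noncoding sequence. True Nc is tiny, so a few false calls can multiply R while barely changing overall accuracy. The filters follow from how those calls form.

1. A caller recognizes resemblance to Alu. Because Alu derives from 7SL RNA, reads from 7SL genes and pseudogenes can qualify, whether paired or split. These loci are classed as srpRNA and escape a SINE/Alu mask. Therefore, exclude every candidate within 200 bp of a 7SLRNA annotation.

2. A fragment of length F can connect unique sequence to a reference Alu up to about F bases away. If its length is unusual, the pair looks discordant and suggests an insertion well outside a breakpoint-sized pad. Therefore, exclude pair-only calls within F of reference Alus, initially taking F as an upper percentile of measured lengths.

3. A real insertion has two junctions, so require at least two supporting fragments on each side of a read-pair call.

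4. A uniquely anchored long split read locates a junction without reference to F. Exempt such calls from the wide mask, which would hide many real events. Short split reads would need validation beside reference Alus first. Unrelated repeats need no mask.

5. This reasoning does not establish optimal widths. Plot candidate density against distance to each annotation class, by evidence type, and pad until the excess vanishes, tracking known insertions lost.

6. Random validation can miss rare artifacts. Test every coding candidate by PCR to obtain Nc, and use random noncoding calls from each method to correct Nn for false discovery.

7. Masking also changes the searchable territory. Subtract the applicable masks from Lc and Ln, and compute R separately for each evidence type. Report count-based uncertainty, which will be wide with so few coding events.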